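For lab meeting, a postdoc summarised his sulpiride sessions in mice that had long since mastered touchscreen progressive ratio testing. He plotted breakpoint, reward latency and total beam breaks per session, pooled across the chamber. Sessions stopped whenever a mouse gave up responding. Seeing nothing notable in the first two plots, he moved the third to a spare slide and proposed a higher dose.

The spare slide holds the measure that may respond first. Weak dopamine antagonism can suppress self-initiated movement while leaving overlearned responses intact, including the trip to the reward tray. His two main plots therefore cannot show that the drug did nothing.

That slide needs rebuilding before anyone interprets it. Session lengths vary, so he should plot counts per minute, with separate panels for the screen end, the rear and the magazine. Each mouse should be compared with itself on the vehicle days belonging to this sulpiride series.

Reduced rates would mean that he already has a behaviourally active dose. The sensible follow-up would then be to lengthen the wait after injection, perhaps to 40 minutes, before giving more of a compound with poor brain entry. Any later drop in breakpoint should be read beside the same panels, since slowing in every zone would prevent him from attributing it to motivation alone.

Activity is not always the more sensitive measure, and the supporting evidence is modest. A second D2 blocker with separate vehicle days would test his reading.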